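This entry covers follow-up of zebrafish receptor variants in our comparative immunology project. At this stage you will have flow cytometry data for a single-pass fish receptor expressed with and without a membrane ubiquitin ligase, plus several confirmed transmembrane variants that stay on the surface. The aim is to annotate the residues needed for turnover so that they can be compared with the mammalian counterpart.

1. Before annotating anything as required, exchange the entire hydrophobic stretch for equally long polyvaline. Even mild, confirmed variants can obstruct a ligase that needs none of the original side chains.

2. Preserve boundary anchors, juxtamembrane regions and tail lysines, and verify comparable surface levels. A construct that fails to assemble or traffic answers nothing.

3. Score 1 − (log P − log B)/(log M − log B) from geometric mean staining with ligase (P), without ligase (M) and without receptor (B). Include wild type and a resistant tail truncation to define the range.

4. Treat continued downregulation as evidence that the exchanged side chains are dispensable. Use polyleucine to cover native valines, which were never changed.

5. Treat resistance as support for a requirement, particularly if another ligase still acts. Locate candidates with nonpolar and weakly polar substitutions, then restore them in the scaffold, allowing for weak rescue.

6. Mutate several residues flanking each end, because recognition can depend on them.

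How often point variants mislead is unknown, so test each receptor separately.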